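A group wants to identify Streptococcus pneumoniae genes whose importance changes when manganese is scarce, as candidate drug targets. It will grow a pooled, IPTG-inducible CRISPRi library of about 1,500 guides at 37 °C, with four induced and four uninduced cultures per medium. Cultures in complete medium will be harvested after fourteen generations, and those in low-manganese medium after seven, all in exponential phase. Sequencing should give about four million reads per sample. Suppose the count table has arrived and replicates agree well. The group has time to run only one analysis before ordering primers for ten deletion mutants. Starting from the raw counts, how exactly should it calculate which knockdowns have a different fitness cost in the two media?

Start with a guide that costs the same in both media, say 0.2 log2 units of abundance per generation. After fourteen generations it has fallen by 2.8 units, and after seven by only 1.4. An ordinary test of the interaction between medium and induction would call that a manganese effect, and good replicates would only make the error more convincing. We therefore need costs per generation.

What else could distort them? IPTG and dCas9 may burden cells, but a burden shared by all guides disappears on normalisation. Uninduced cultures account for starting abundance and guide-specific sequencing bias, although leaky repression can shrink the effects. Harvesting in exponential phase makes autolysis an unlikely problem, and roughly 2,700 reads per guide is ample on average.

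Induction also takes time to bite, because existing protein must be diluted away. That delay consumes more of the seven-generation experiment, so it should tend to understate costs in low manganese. Other effects push the opposite way. Escapers and background reads can make depletion level off, so a guide stuck at minus six in both screens would look twice as costly per generation in low manganese. The competing population also changes as sick strains vanish. Can I then assume that fourteen generations gives twice the depletion of seven? I cannot, and replicates would share any error.

The direction and size of the net distortion cannot be worked out beforehand. However, if most knockdowns are indifferent to manganese, the library itself shows what an unchanged cost looks like at each level of depletion.

I would normalise the counts and estimate each guide's induced-versus-uninduced log2 fold change in each medium. Then I would fit a robust LOESS curve of the seven-generation values against the fourteen-generation values, and score each guide by its residual, using both estimates' errors and the local scatter. Choose the ten targets furthest below the curve at a 5% false discovery rate. Exclude guides at the count floor in both media, and inspect operons before ordering primers. I am fairly confident in this ranking, though it would hide a manganese effect shared by most similarly depleted guides.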